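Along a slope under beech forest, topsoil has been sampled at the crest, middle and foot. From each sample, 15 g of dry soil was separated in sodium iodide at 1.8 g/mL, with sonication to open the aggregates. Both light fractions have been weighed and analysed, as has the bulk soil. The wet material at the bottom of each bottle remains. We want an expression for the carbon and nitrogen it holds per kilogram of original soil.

Start with what the pellet contains. It has a mass H of soil, carrying carbon at concentration c, and a mass S of salt in its pore liquid. For starting soil mass M, the desired pool is P = cH/M.

The obvious way to obtain c and H is to wash S away, but that also changes the carbon. The soil is saturated with sodium and stays flocculated while the salt is concentrated. Dilution, with an accompanying rise in pH, probably disperses particles and dissolves organic matter, which no centrifuge spin retrieves. If a carbon mass L escapes, the result becomes (cH − L)/M. After three washes, L can be roughly a tenth of total soil carbon, and it varies between soils.

Now leave the salt in. The dried mass is W = H + S. If the salt has carbon concentration b, the analyser reads x = (cH + bS)/W. Therefore xW/M = P + bS/M. When b is zero, **P = xW/M**, whatever the amount of salt.

The procedure follows from this result.

1. Analyse the NaI powder to establish that it contributes negligible C and N.
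2. Aspirate as much liquid as possible and leave the pellet unwashed, so nothing escapes in rinses.
3. Move it into a tared dish, retaining any transfer water, and dry at about 50 °C to constant mass to obtain W.
4. Grind all of it so that x represents W, and keep it in a desiccator because NaI absorbs moisture.
5. Arrange halogen trapping with the analyst, then measure x. If carbonates occur, first acid-fumigate weighed subsamples in a hood, since iodine may be released.
6. Calculate P with M = 15 g, then recovery as 100 × (P + light pools)/bulk C.

Nitrogen follows the same algebra, although its recovery in NaI can be poor regardless of washing, so interpret its distribution cautiously.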